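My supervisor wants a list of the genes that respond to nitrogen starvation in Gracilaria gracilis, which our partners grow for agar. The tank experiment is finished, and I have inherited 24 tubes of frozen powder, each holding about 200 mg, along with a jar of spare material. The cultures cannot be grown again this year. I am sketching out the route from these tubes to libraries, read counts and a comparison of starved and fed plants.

That gene list depends most on the extraction, because each tube gives me one attempt. Scant RNA could cost me replicates, and uneven degradation could masquerade as a response to nitrogen.

My reflex with such gelatinous material would be CTAB and lithium chloride, but their advantage lies mainly in phenolic-rich browns. With an agar-producing red, that route would probably leave me a quarter or less of what a guanidine column prep recovers, often in worse condition. A kit sold for polysaccharide-rich plants is no safer.

So I will take an ordinary plant RNA column kit, vortex each powder straight into guanidine lysis buffer before it thaws, clear the lysate by spinning, and bind it to silica with ethanol. Washing, elution and DNase treatment complete the job.

Few agar producers have been tested, so the spare jar goes first, in triplicate. I need enough RNA for the facility and a 28S/18S ratio of 1.0 or above. Then I will extract starved and fed samples in mixed batches and check each before making libraries.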